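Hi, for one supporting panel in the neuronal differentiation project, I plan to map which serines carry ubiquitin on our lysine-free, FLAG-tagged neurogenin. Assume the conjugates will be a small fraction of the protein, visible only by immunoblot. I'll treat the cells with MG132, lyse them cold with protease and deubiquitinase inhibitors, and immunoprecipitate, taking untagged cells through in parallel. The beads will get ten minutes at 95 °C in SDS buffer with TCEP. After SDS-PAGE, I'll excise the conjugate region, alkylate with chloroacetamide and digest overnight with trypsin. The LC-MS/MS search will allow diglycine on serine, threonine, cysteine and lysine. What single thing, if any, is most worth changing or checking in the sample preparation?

Your evidence for a site will be an extra 114.043 Da on a serine, which requires the ester bond to survive all the way to the instrument. Hydrolysis restores an ordinary serine, indistinguishable from one that was never modified.

False positives look manageable. Double carbamidomethylation has the same mass as diglycine, but chloroacetamide largely avoids that artefact. Ubiquitin on the N-terminus or the lysines of a standard FLAG tag could account for some of the ladder, but well-localized fragment spectra should distinguish those from serine sites. The untagged cells cover background binding, and cold lysis with inhibitors limits enzymatic removal.

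Chemical loss is harder to dismiss. Heating with TCEP may cost you cysteine thioesters, but those are not your target. Serine esters are sturdier and generally tolerate brief heating in sample buffer near pH 6.8, so the elution should cause partial loss at worst. The gel may be alkaline, but the run is short. The overnight digest, presumably near pH 8 at 37 °C, exposes the bond to base for far longer, and glycyl esters are appreciably labile under those conditions. Loss there also comes after your last chance to see the conjugates by blot, so you could have a convincing ladder, recover both neurogenin and ubiquitin peptides, and find no sites.

Trypsin will also cut your neurogenin only at arginine, so some serines may lie in unmanageably long peptides. That would at least show up as missing coverage, whereas hydrolysis gives you a plausible unmodified peptide.

Ranking the digest above the boil is my judgement from ester chemistry, since I have no rates for your peptides. With so little conjugate, though, hydrolysis during digestion is the risk I would act on. Replace the overnight incubation with two to four hours at about pH 6.5 to 7, using more trypsin to offset its lower activity.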